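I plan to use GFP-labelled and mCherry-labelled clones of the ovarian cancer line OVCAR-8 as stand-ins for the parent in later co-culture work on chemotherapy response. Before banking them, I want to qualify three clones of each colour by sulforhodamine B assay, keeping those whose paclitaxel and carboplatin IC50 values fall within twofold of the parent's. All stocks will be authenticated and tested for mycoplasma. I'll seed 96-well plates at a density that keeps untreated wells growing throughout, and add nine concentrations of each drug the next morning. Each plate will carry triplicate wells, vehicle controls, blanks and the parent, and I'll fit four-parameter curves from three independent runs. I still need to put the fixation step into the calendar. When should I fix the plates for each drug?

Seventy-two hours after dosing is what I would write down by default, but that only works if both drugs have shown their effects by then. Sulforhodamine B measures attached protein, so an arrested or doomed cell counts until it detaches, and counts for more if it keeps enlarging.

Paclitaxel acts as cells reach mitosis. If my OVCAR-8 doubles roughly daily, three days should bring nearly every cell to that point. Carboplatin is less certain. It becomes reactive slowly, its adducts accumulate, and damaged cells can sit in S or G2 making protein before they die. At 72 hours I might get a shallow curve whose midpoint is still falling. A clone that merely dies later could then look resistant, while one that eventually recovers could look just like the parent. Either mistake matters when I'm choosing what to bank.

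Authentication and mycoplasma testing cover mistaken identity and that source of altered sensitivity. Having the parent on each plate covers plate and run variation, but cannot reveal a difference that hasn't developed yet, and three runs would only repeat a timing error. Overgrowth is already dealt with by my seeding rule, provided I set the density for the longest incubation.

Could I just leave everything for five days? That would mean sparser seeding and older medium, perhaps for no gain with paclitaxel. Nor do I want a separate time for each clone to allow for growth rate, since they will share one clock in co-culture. So what would justify stopping carboplatin early? A time course on the parent alone would not, because the parent's curve could settle while a clone's was still changing. Nor would agreement among the clones at 72 hours, since wells of doomed cells and wells of recovering cells can hold similar amounts of protein. I am banking these clones on the strength of finding no difference, so each one needs enough time to show a difference if it has one. Five days would give damaged cells two more days to detach and survivors about two more doublings to pull ahead. That cannot guarantee equivalence, but it lowers the risk of banking a resistant clone enough to justify the sparser seeding.

I'll fix the paclitaxel plates 72 hours after dosing and the carboplatin plates at 120 hours, for all six clones and the parent in every run. Seeding on Thursday and dosing on Friday puts those fixations on Monday and Wednesday. I'll also extend the carboplatin dilutions downward, since the longer exposure will probably lower the IC50.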